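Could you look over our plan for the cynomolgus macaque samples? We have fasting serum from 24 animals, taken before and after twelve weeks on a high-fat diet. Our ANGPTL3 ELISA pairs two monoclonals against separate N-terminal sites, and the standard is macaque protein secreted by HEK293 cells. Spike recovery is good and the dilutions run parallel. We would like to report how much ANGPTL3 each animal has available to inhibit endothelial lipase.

Add an assay that captures and detects with the same monoclonal. Inhibition requires trimers, and your cell-made standard should be mostly trimeric. In human serum, however, the main form appears to be inactive full-length monomer. Your pair counts both, so it could overstate the active pool more than twofold despite passing your checks. The human evidence is limited, so establish the pattern in macaques yourself.

Split one N-terminal antibody, biotinylating half for capture and labelling half for detection. A captured monomer has no second site to bind. Check the standard's trimer content by mass photometry, and divide ng/mL by 190 to obtain nM of intact trimer.

Next, run both assays across Superdex 200 fractions of pooled serum. Look for an early trimer peak and an overlapping, later peak seen only by your original ELISA. Spiked wild type should raise the first, while a trimerisation-defective mutant should raise only the second. Test purified ANGPTL3/8 for cross-reactivity too.

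Report trimer, total, their ratio and ANGPTL3/8 at both times, since diet might shift the proportions.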